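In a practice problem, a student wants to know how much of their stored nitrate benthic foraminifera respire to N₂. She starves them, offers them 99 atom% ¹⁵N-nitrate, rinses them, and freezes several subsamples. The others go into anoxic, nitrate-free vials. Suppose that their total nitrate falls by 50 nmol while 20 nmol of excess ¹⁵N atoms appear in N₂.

**1. Must the other 30 nmol have gone elsewhere?**

No. Unlabeled nitrate can survive starvation, and the nitrogen it contributes to N₂ is absent from her ¹⁵N tally.

**2. What should she measure before interpreting the shortfall?**

She needs f, the ratio of ¹⁵N-nitrate to total nitrate, in at least three of the frozen starting subsamples. The tracer's purity cannot tell her this.

**3. What is the yield if f is 0.45?**

She divides labeled product by f times nitrate consumed: 20 / (0.45 × 50) ≈ 89%. Most of the apparent gap was unlabeled product.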